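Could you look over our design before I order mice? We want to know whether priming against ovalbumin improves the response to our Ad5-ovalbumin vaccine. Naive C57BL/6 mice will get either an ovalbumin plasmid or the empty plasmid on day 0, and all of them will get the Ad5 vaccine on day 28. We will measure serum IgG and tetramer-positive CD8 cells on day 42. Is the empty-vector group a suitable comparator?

Yes, keep it. Empty vector misleads when it is the same adenovirus as the later vaccine. Earlier Ad5 usually suppresses antibody and CD8 responses to what Ad5 next encodes, inflating the prime's apparent benefit, so those designs need a buffer-first comparator. Your first injection is a plasmid, however, and both groups meet Ad5 only once.

Subtract the empty-plasmid group's mean log titer from the primed group's, report a confidence interval, and compare CD8 frequencies separately. Findings on prior Ad5 vary between labs, so measure its effect yourself if you ever give it twice.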